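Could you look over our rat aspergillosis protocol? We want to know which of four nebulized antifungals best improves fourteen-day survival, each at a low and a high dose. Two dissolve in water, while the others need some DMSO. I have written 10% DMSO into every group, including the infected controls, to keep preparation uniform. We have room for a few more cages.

Move the two soluble antifungals into sterile water, and use the lowest common DMSO percentage that holds the others at their top doses. Each vehicle needs its own infected sham, run alongside.

Uniform preparation cannot guarantee a uniform solvent effect. Inhaled DMSO appears capable of removing most of a soluble silver antimicrobial's high-dose protection in mice, even reversing its dose response. A solvent-only group cannot expose that. Whether antifungals in rats behave similarly needs its own check.

Spend your spare cages on that check by also giving the soluble drugs in the DMSO vehicle. Cover both doses if possible, but fill the high-dose bridging arms first, because low doses can miss the loss.

Subtract the appropriate sham's survival from each arm. Then, dose by dose, subtract the benefit in water from that in DMSO and attach a confidence interval. A wide interval spanning zero settles nothing. If benefit depends on vehicle, rank the drugs within each pair and describe comparisons between pairs as comparisons of formulations.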